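"Neurons survive on low glucose, so the amount is unimportant" is a mistaken inference. With a glycolysis inhibitor present at a fixed ratio, those same low concentrations bring extra deaths, possibly because glucose use drops beneath a survival threshold.

Similarly, losing the enzyme MetH barely changes how tuberculosis bacteria respond to sulfonamides in standard medium. Once vitamin B12 switches off the alternative enzyme, they become highly susceptible. Each deficit needs an accomplice.

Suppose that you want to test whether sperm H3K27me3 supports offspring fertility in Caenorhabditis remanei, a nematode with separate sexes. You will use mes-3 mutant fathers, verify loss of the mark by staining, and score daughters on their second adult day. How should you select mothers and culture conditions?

A lone deficit is again on trial, and may look harmless.

| Deficit | Revealing condition |
|---|---|
| Low glucose | Inhibitor |
| Defective MetH | B12 |
| Unmarked sperm | Perhaps maternal background |

Wild-type females might therefore hide a contribution, although the rows share no known mechanism.

In C. elegans, this sterility reportedly requires mes-3/+; fem-2(ts) mothers, with feminization at 24 °C and offspring reared at 15 °C. The feminizing mutation belongs to the sensitization, so natural females cannot be assumed equivalent. Since transfer between species is untested, compare wild-type and mes-3/+ mothers, add reduced fem-2 function if feasible, and vary temperature separately. Include the C. elegans cross as a positive control. Its heterozygous offspring are mostly sterile, so explore mothers and temperature before attributing fertility to zygotic rescue.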